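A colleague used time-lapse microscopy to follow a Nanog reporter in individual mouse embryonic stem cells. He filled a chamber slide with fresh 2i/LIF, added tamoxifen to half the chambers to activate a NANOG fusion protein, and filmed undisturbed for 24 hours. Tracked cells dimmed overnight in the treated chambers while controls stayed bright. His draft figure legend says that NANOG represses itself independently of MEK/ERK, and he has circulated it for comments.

The movies support autorepression, but the claim of independence assumes ERK stayed off during filming. In 2i, that is likely only for the first four hours or so. From about hour eight, CHIR99021 lets phosphorylated ERK return despite 1 µM PD0325901, including in control chambers. Tracking single cells does nothing to remove this ambiguity.

The essential addition is a movie in serum/LIF containing PD alone. This should keep ERK suppressed overnight and abolish the dimming. He should film it beside cultures with neither drug, 3 µM CHIR, and both drugs, all adapted for at least two passages.

Every medium needs chambers with and without tamoxifen, plus confirmation of NANOG activation. At 18 hours, he should take background-subtracted median intensities and calculate 1 − (induced/uninduced), using at least three biological replicates.

The rebound may not occur everywhere, as laboratories disagree. He should therefore blot sister cultures for phosphorylated and total ERK at 1, 4, 8, 12, 16, and 24 hours. If dimming disappears under lasting suppression but remains where phosphorylation recovers, the legend should report dependence.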